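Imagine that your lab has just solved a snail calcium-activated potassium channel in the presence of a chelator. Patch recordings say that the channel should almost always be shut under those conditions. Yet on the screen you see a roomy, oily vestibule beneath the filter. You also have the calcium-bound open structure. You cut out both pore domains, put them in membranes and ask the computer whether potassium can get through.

Let go of the backbone before you measure anything. After about 50 ns of restrained equilibration to fill the cavity, take every position restraint off both proteins. Give them at least 200 ns without voltage, and wait for water counts and helix separations to flatten out.

Why abandon coordinates you worked so hard for? An oily vestibule can close by shedding water, and to do that its helices may need to edge together and turn greasy side chains inward. Hold them still, and your shut channel may conduct as well as the open one.

Now, with the proteins still free, run five to ten replicas of about a microsecond at 300 mV in molar KCl. Net crossings times the elementary charge, divided by time, gives the current. Look for both water and current well below the open control, but don't expect a bone-dry cavity.

Could the pore simply have collapsed? Check that the shrinkage is small, repeats, spares the control and preserves the tetramer. Experience here covers few channels, and even a clean result doesn't prove that the snail's channel closes this way.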